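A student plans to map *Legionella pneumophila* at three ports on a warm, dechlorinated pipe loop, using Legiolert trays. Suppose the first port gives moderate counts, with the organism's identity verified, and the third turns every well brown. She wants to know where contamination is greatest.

Test random positive wells from every port by *L. pneumophila* qPCR before discarding the trays.

**Why isn't the first port's verification enough?** False positives can saturate one location while another reads truly. Known from one port on a copper-silver-treated PVC loop, this is a risk here.

**What should she test?** She should take five to ten wells per tray, with a spiked control, initially and whenever results are saturated, surprising or decisive.

**What if only the spike amplifies?** She should distrust that port's count, keep confirming, and compare ports by plating.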